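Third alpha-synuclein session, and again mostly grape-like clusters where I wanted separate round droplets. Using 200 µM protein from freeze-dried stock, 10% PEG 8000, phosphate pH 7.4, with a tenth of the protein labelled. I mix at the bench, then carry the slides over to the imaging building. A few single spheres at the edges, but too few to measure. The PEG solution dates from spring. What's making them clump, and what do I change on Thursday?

Your droplets are probably stiffening before they can fuse, so they stick together instead. My first suspect is oligomers from the freeze-dried stock, followed by ageing and jostling on the walk, then the heavy labelling. Old PEG can also contribute, as its oxidation products modify protein.

For Thursday:

1. Dissolve the protein cold, confirm the pH, and pass it through a 100 kDa spin filter to remove larger species. Remeasure the concentration and keep it on ice.
2. Cut the labelled fraction to 1%, since dyes add stickiness.
3. Make fresh PEG in your buffer.
4. Mix at the microscope, adding PEG last, in a sealed, PEG-passivated chamber. Your edge spheres may reflect evaporation, so measure in the centre.
5. Image immediately, then at 5, 15 and 30 minutes.

Run unfiltered protein alongside. Clusters only in that sample implicate the stock, while spheres that later cluster in both point to ageing and give you your imaging window.

If both cluster immediately, try 100 and 150 µM protein with 5 and 7.5% PEG, and fall back on monomer fresh from size exclusion. If the filtered sample stays clear, give it longer or try 15 to 20% PEG, because clean monomer can be slow to condense.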